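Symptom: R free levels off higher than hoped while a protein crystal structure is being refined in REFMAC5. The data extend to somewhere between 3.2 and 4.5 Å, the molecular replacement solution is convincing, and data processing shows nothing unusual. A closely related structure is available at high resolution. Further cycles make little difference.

The usual response is to add riding hydrogens and fix a small X-ray weight, but at this resolution each tends to worsen R free. Hydrogens typically cost about half a percentage point, despite adding no parameters. Set MAKE HYDROGEN NO and leave the weighting automatic. Run 40 cycles with ProSMART homologue restraints, then replace them with jelly-body restraints at sigma 0.01 for another 20, letting the model relax into the data. The hydrogen penalty is unexplained and may vary between versions, so compare paired runs if in doubt.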